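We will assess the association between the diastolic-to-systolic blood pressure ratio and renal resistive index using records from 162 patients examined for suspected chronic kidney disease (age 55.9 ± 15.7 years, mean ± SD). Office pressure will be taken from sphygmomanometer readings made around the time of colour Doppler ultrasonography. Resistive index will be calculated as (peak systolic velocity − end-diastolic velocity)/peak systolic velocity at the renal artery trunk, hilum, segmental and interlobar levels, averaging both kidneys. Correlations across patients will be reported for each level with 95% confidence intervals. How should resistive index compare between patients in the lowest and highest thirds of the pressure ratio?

Let's rewrite both quantities. Resistive index is one minus the ratio of end-diastolic to peak systolic velocity, while the pressure ratio is one minus pulse pressure divided by systolic pressure. A low pressure ratio therefore means a more pulsatile driving pressure. Since the kidney is a low-resistance bed whose flow follows that pressure, we get relatively less diastolic flow and a higher index.

Could age manufacture the association? With an SD of nearly 16 years, it will contribute, because older patients tend to have both wider pulse pressures and higher indices. However, much of that effect runs through arterial stiffening and pulsatile pressure, which is the very link we are measuring. For the correlation to be spurious, pressure would have to have almost no effect among patients of the same age, which is physically implausible. Adjusting for age should weaken the relationship without removing or reversing it.

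We should therefore expect a higher resistive index in the lowest third of the pressure ratio than in the highest, perhaps by roughly 0.05 to 0.10. Correlations should be negative at all four levels, even though the absolute index usually falls slightly from the trunk towards the interlobar arteries.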